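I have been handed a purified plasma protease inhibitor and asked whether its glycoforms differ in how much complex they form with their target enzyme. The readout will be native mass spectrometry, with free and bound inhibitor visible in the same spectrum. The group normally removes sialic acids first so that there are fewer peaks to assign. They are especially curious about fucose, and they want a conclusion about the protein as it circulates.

I need to treat that cleanup as an experiment in itself. A retained sugar can lose its influence: core fucose helps antitrypsin M1V form elastase complexes, but only while sialic acids remain. So I will give untreated and digested aliquots the same substoichiometric protease dose, in three independent experiments. For each, I will divide the monofucosylated form's complex/free ratio by its non-fucosylated partner's, keeping variants separate. If only digested material gives one, digestion erased the effect. If untreated peaks will not resolve, my conclusion covers only desialylated protein.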